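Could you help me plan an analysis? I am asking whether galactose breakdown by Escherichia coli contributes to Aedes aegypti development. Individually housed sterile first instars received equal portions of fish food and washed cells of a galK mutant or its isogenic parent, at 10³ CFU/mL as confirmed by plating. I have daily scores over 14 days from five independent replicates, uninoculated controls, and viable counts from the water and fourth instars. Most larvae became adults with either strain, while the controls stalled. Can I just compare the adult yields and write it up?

The standard analysis compares mutant and parent at a single dose, and its weakness appears when that dose is heavy. At around 10⁸ CFU/mL, broth-grown cells probably supply enough ready-made nutrients to hide a pathway's contribution. You started with washed cells at 10³ CFU/mL, however, so your bacteria had to build their biomass from the larval diet. That concern does not apply, and you can go ahead with the ordinary comparison without another dose.

1. Tabulate adults, stalled larvae and deaths at day 14 for each strain and replicate. Check that the parent supported development in every replicate and that the controls stayed sterile.
2. Compare the strains' viable counts on a log scale, both in the water over time and in fourth instars. This shows whether the mutant proliferated and colonised normally.
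3. Decide what loss of adult yield would matter biologically. Base this on your research question, without reference to the fitted difference.
4. Fit the binomial mixed model adult ~ strain + (1 | replicate) to the inoculated larvae. With one dose you need no interaction term, and with one planned comparison you need no multiplicity correction.
5. Report the difference in the probability of reaching adulthood, with its 95% confidence interval.

If the interval excludes a meaningful loss, conclude that the pathway is dispensable for adult yield at 10³ CFU/mL on your fish food. If it spans both no difference and a meaningful loss, the result is inconclusive, and more independent replicates of the same design are the right remedy.

Should the model reveal a deficit, read it alongside the bacterial counts. Normal counts would point to a metabolic contribution, whereas reduced counts could simply mean poor growth or colonisation. Confirm any deficit by complementation. Whatever the outcome, state the dose and diet, since another food could make different demands on the bacteria.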